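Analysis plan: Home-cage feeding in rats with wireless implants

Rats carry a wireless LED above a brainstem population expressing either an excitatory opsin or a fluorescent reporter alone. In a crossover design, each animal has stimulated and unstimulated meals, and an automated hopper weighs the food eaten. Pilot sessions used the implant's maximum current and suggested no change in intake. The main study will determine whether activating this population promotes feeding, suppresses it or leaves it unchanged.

The crossover will include four light levels in addition to darkness: 1, 5, 20 and 100 percent of maximum optical output. Comparing only off with maximum could miss an effect or misstate its direction, because activation can push behavior one way at low doses and do nothing, or the opposite, at high doses. Evidence for this is sparse and may not extend to rats, which the series will check.

Implants will be calibrated optically before surgery. Pulse frequency, duty cycle and duration will stay fixed. Both groups will experience every level in counterbalanced order, with light limited to meals.

At each level, we will calculate each rat's change in intake from darkness, then subtract the reporter group's mean change from the opsin group's. We will report all four contrasts with simultaneous confidence intervals and test the group-by-level interaction, treating rat as a random effect. Video will be checked for movement problems.

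An effect found only at low output will count if a new cohort reproduces it. Every claim about feeding will specify the dose.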